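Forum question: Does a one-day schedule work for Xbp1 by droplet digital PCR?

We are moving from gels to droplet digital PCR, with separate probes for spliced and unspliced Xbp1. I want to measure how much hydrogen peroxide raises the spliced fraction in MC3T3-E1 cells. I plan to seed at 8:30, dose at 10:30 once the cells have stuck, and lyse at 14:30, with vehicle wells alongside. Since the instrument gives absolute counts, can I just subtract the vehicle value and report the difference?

Best answer: Seed the day before, and dose once the cells have had 24 hours on the plate.

Passaging by itself causes substantial Xbp1 splicing in MC3T3-E1 cells as they reattach and spread, whether or not you use trypsin. It peaks about 6 hours after plating, exactly when you intend to lyse, and is back at baseline by 24 hours. Cells that have stuck by 10:30 have not thereby recovered.

Digital PCR will count those spliced transcripts faithfully, since they really are in the sample. Your vehicle wells will show the background without removing it. A fraction cannot go above 1, so starting high leaves less room for induction and could make peroxide look weaker than it is. Subtraction also assumes that the passaging and peroxide responses simply add, which has not been established.

Plate all wells together on the same type of plastic, and calculate spliced copies divided by spliced plus unspliced copies for each. Keep your vehicle wells and your four-hour exposure, but seed at 10:30 on Monday and dose at 10:30 on Tuesday.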